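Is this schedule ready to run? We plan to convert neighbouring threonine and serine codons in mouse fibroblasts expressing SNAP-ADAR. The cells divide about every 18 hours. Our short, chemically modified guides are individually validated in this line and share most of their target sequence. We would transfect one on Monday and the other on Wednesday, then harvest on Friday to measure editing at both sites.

Best answer. Your calendar gives two users of one site separate appointments. That helps if the first would otherwise obstruct the second for a long time. When binding is fleeting and its consequence persists, the users can alternate unaided, and spacing them out merely lets the earlier work age.

In HeLa cells, short SNAP-ADAR guides probably behave in this fleeting way, despite their chemical stability. I suspect yours will too, although the evidence is slim and comes from human cells. Meanwhile, editing fades after about three days in rapidly dividing cultures. By Friday, Monday's edit may be declining, and you could mistake that for displacement by Wednesday's guide.

I would revise the plan, because overlapping binding sites need not mean competition. Put both guides in Monday's mix, each at its validated dose, and sequence on Wednesday. Alongside, pair each with a non-overlapping guide that also recruits the enzyme, keeping the total dose equal. Similar yields would show that the mixture is suitable for your fibroblasts. Return to separate transfections only if the overlapping combination alone loses editing.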